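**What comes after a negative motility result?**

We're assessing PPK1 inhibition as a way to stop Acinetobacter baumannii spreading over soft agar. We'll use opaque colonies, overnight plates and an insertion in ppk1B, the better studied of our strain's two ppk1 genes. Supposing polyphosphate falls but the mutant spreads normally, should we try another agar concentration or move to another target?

**Best answer**

Consider how much of the target you'd have removed. When related enzymes share a product, the largest supplier needn't be the one controlling a given trait. Your mutant retains PPK1A, so its spreading could make an effective inhibitor look pointless.

Losing PPK1B can lower polyphosphate and spare motility and biofilm, while losing PPK1A reduces both behaviours without clearly lowering polyphosphate. The cause is unknown, and results elsewhere are mixed, so check your own strain.

Try a ppk1A mutant next, on the same agar, with opaque cells matched for passage. Measure spreading and polyphosphate separately, and keep the mutant even if its polyphosphate is normal. Complement any defect. If it spreads too, cover PPK2 and test combined mutants before you abandon these kinases.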